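A test tuned to strong responders can turn "less" into "none". Tumour cells in blood, for instance, are counted by staining their cytokeratin. Directly labelled antibodies work well on cells rich in this protein, but leave most cells with little of it too dim to count.

Touch is measured in rats by pressing with graded filaments. A set chosen for paws stops at 15 g, but a feeding rat's chin often needs more, so a responsive animal can seem numb. In both cases, something real falls below the test's reach.

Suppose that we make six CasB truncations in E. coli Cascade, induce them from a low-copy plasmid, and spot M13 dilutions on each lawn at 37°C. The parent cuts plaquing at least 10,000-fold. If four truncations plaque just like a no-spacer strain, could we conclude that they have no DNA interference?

Our confidence comes entirely from the strongest responder, which cannot show where detection fails. The parent is our bright cell, and a truncation may be a dim one. We could conclude that phage protection is undetectable, but might wrongly call the missing segment essential.

Here the remedy is a different readout. Plaques can miss weakened interference entirely, probably because repeated infection overwhelms it. Transformation can reveal it, although the parent's effect is only about 100-fold and the evidence covers few variants. Induce the cells, make them competent, and electroporate about 10 ng each of target, escape-mutant and empty plasmids. Use three independent batches, including parent and no-spacer strains, and count any reproducible, target-specific loss of colonies as activity.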